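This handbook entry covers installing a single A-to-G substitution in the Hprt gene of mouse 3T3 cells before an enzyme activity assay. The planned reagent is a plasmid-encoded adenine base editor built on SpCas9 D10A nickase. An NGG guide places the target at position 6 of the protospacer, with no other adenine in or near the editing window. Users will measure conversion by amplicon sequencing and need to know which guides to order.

A hurried design borrowed from prime editing would add a second nicking guide that this experiment does not need. In prime editing, nicking the unedited strand takes a separate guide, and edit-matching candidates should be sought at NAG as well as NGG so that none is missed. Here the reagent is a base editor, whose single guide already directs a nick to the unedited strand.

1. Confirm the target and PAM in your cell stock, because a sequence difference could weaken binding.

2. Clone the planned NGG guide. It positions the adenine well and avoids neighboring ones, so a wider PAM search has nothing to fix.

3. Transfect it with the editor in triplicate, alongside a non-targeting control, to separate effects of the edit from effects of transfection.

4. Sequence for conversion and indels, including untreated cells to reveal background errors.

5. Expand the edited cells to obtain enough material for the enzyme assay.

Order only the planned NGG guide and its non-targeting control.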